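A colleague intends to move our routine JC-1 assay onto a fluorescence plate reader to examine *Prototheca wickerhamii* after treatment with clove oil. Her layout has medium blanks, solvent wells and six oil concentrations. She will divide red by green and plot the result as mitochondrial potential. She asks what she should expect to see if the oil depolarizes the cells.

She cannot count on a falling ratio. In flow cytometry of one strain of this alga, the depolarizing agent CCCP can raise the ratio, for unknown reasons. That is a risk on her plate reader too, and her layout would not reveal it. Every plate needs CCCP wells beside the solvent wells. If CCCP clearly lowers the ratio, and treated cells are intact and free of oil fluorescence, she can read the dye normally. Otherwise, she should leave the scale uninverted and report at most a possible mitochondrial perturbation of unknown direction.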